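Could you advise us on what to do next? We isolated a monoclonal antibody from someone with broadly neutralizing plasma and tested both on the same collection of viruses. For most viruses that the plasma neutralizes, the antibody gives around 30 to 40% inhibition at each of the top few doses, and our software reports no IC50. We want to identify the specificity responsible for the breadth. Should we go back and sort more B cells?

Reanalyze first, because an antibody with the right specificity can plateau too low to have an IC50.

1. Refit every curve for its plateau T, midpoint m and slope h.
2. Where T exceeds 20, calculate absolute IC20 as m × [20/(T − 20)]^(1/h). Accept only repeatable, dose-dependent crossings within your dilution series.
3. Verify that an irrelevant antibody yields no IC20s and weak antibodies do not become broad. Raise the cutoff if noise crosses it.
4. Compare with plasma ID50, giving resistant viruses the same worst rank. Matching coverage and a strong negative Spearman correlation justify keeping your candidate.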